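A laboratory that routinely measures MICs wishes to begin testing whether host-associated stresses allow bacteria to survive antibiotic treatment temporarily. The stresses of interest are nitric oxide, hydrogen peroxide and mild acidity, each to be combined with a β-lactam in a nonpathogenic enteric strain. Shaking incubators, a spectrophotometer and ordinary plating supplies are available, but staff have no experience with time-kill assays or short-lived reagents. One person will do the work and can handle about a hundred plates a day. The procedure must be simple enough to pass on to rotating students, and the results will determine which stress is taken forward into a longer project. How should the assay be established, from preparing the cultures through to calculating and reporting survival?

Establish a reproducible ampicillin kill curve first, then add the stresses. Use both LB and minimal medium with 0.4% glucose, because rich broth can hide protection by nitric oxide, probably by sustaining the proton motive force. Dilute an overnight E. coli K-12 culture 1:1000 into LB or 1:100 into minimal medium, each buffered to pH 7 with 100 mM MOPS, and shake at 37 °C to an OD600 of 0.2. Pellet and resuspend in matching warm test medium at about 10⁷ CFU/mL.

Pilot each stress alone to find a dose that slows growth without killing. Start around 0.5 mM DPTA NONOate, 0.5 mM freshly diluted peroxide, and pH 5.5 with MES replacing MOPS. Prepare the NONOate daily in cold 10 mM NaOH, and check vehicle and spent-donor controls once, along with a nonlethal dose of the uncoupler CCCP (about 50 µM) as a positive control for protection.

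Run eight flasks, covering no stress and each stress, with and without ampicillin at ten times that medium's MIC, added after 15 minutes. Sample just before addition and at 1, 2 and 4 hours. Wash out the drug, dilute tenfold serially in saline and plate triplicate 10 µL spots. Two plates per sample makes 64 daily. Repeat on three separate days per medium.

Count spots with 3 to 30 colonies. CFU/mL is the mean count multiplied by 100 and the dilution factor. For each medium, plot log10 survival relative to each flask's starting count, showing every replicate and the detection limit (33 CFU/mL).

Take forward the stress that reproducibly improves survival most, ideally tenfold or more, after checking that survivors retain their original MIC and that the stress does not inactivate the drug.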